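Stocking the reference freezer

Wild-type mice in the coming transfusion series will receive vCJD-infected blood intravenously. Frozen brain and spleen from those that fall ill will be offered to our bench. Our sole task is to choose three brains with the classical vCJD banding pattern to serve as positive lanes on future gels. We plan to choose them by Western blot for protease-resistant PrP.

A hasty write-up might label the rejected mice uninfected, but the choice of brains would still be right. Following intravenous vCJD blood, over half of neurologically sick recipients give negative blots, and at least some carry prions. Anyone measuring transmission therefore needs cord staining, clinical signs and blinded histology with matched controls.

Our task is only to obtain tissue that gives classical bands. Classical cases are blot-positive, and finding additional atypical cases could not alter the selection, so the ordinary screen is appropriate.

1. Blot each candidate after protease digestion, beside known positive and negative samples, because this is how the reference material will be used.
2. Shortlist brains with a clear classical pattern, because a reference lane must be easy to read.
3. Log those without bands as "blot-negative, not selected", so that nobody mistakes the inventory for an attack rate.
4. Divide the chosen tissue into aliquots, to avoid repeated thawing.

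Bank the three clearest positives on the blot results alone.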